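How much of your result was decided before the fit began? People's memories of dot positions drift toward certain parts of a picture. An analysis with a preset number of attracting points will return that number, even if it has to merge distinct regions and put them in the wrong places.

In enzyme crystallography, a product made inside a crystal can sit differently from one soaked in. Force the soaked pose on the data, and the unexplained remainder may be modelled as an intermediate. In both fields, an untested choice reshapes the findings.

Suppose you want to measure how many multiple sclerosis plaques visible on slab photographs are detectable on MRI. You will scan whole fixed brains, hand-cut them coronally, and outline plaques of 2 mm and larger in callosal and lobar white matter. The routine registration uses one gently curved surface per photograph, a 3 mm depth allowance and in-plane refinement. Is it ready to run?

This routine also stipulates a structure, leaving other terms to soak up any mismatch. Its single surface resembles the preset count, and its depth allowance the forced pose. Refinement may align the outlines while a small plaque maps to healthy tissue, so you would underestimate MRI's sensitivity.

We advise changing the registration first. A single slice can cross the hemispheres at different scan depths, probably through front-to-back slippage as the fissure opens or closes. Supply two 3D hemisphere masks and run a fit with each. Make the last stage a joint in-plane and through-plane optimization at about 32 control points, accommodating depth shifts of around 6.5 mm. Blend the results so that no seam crosses the callosum. Blending has only visual support, so verify it using landmarks other than the plaques.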